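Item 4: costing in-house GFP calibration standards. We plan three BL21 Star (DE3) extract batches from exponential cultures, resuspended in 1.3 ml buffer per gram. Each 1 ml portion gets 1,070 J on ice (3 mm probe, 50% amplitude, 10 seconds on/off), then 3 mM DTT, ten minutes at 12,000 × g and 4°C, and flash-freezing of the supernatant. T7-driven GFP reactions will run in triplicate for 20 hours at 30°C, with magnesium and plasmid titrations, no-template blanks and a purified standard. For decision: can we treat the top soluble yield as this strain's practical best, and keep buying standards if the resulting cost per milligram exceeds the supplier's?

Every milligram of GFP depends on ribosomes and enzymes making it from the cell pellet into the reaction in working order. Exponential cultures are a good source, and 1.3 ml per gram should give a suitably concentrated lysate. I am assuming T7 polymerase is induced during growth or added later, as these reactions require.

At sonication, that machinery can stay trapped in unbroken cells, emerge intact, or emerge and be damaged. Putting 1,070 J into 1 ml would raise its temperature by about 250 degrees if no heat escaped. Ice and the pauses will remove most of that, but ten-second bursts in so small a volume could still cause substantial warming, along with foaming and oxidation. The dose may be tolerated, but nothing here shows that it is near the optimum.

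DTT added afterwards can reverse some thiol oxidation, though it will not refold aggregated enzymes. Those would leave in the 12,000 × g pellet, while other inactive protein could remain in a normal-looking supernatant. Flash-freezing only preserves whatever activity has survived.

Downstream, I am less concerned. Twenty hours at 30°C allows ample time for GFP maturation, blanks account for extract fluorescence, and the purified standard converts signal into mass. Excluding insoluble GFP is right, since it could not serve as a calibrant. However, magnesium and plasmid titrations only find the best conditions for the extract supplied. Three batches sonicated identically could agree closely while sharing the same loss, and an understated yield would inflate the cost per milligram. A favourable price would survive that bias, but an unfavourable one is precisely the result that would end the project.

So I would not yet treat the top yield as the strain's practical best. Split the first cell suspension across roughly 270, 540, 800 and 1,070 J, and compare yields using the planned magnesium titration. If a lower dose wins, make the three batches that way; if none does, keep 1,070 J. Continue buying standards if the cost from those batches still exceeds the supplier's.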